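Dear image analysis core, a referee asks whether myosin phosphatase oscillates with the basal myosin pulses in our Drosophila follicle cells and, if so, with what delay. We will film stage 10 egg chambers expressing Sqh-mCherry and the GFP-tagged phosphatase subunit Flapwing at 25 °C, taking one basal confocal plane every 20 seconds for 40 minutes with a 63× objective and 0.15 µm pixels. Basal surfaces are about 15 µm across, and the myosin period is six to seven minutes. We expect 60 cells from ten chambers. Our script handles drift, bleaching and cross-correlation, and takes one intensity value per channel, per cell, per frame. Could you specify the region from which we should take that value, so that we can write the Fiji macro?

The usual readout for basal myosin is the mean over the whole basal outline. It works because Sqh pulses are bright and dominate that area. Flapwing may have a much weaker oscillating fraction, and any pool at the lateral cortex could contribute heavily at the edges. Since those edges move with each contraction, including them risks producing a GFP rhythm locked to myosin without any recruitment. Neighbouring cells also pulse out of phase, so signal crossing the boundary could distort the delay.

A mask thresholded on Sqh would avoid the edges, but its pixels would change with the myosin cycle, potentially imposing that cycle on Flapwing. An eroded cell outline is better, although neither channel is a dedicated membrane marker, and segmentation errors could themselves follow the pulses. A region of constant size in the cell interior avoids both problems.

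Would a flat trace from that region justify telling the referee that Flapwing does not oscillate? If the region covered much of the cell, it would not. A mean is unchanged by any rearrangement of signal among its pixels, so it cannot distinguish an inert protein from one that repeatedly gathers and disperses inside the boundary. The success of broad averages for Sqh says nothing about whether they suit its phosphatase.

That argument exposes a blind spot without showing that Flapwing falls into it. Only experiment can settle that, and the limited evidence available indicates that it does: Flapwing pulses locally at the myosin patch while the basal total stays nearly constant.

The macro should therefore take both channel means from one small square on the brightest medial patch in each cell's time-averaged Sqh image, held fixed relative to the cell's centroid. GFP should play no part in placing it. A width of about 20 pixels, or 3 µm, is a provisional choice, so widths of 14 to 30 pixels should be compared in a few cells and the smallest giving a stable delay used throughout. Running the whole-cell means through the same correlation will show whether the oscillation is confined to the local scale, and the delay reported should come from the square.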